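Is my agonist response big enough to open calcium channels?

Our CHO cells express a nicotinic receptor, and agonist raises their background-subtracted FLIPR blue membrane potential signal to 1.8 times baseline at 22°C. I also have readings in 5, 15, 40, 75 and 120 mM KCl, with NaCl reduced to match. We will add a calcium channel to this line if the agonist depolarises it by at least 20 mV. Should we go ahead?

That depends on the dye's apparent charge, z, which your KCl series can estimate. Plot ln(F/F0) against ln(K/5) for the four concentrations above 10 mM and fit a line with an intercept. Under Nernst behaviour, its gradient is −z. Your depolarisation is (25.4 mV/|z|) × ln(1.8), or about 21 mV if z has the expected value of −0.7.

Look hard at your own z before deciding. A magnitude of 1 or higher suggests you are understating the response. This can happen if you take the usual route of putting textbook permeabilities into Goldman-Hodgkin-Katz, because excessive Na⁺ and Cl⁻ terms squeeze the calculated voltages together.

A magnitude far under 0.6 raises the opposite worry. Nernst requires K⁺ to dominate the potential, which you cannot take for granted in CHO or even HEK cells. If KCl moves them less than predicted, your apparent response could be inflated twofold or more. Confirm such a calibration electrically before using it.

With K⁺ dominant, agreement with voltage clamp can be around 10%, though validation is sparse. I would also patch if the answer sits near your cutoff.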